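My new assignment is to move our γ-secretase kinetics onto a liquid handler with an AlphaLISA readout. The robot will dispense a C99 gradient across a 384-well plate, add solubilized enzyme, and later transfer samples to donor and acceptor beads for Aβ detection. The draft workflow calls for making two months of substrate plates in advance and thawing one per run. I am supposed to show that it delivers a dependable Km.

Ordinarily I would qualify the workflow with a synthetic standard curve and high and blank controls, but all of those could pass while Km was wrong. C99 that has been frozen can still drive a strong high control while the bottom of the gradient lags, jumps or scatters. I might spend weeks blaming the dispenser.

AlphaLISA also reports bead proximity, so the proposed mechanism carries over: two beads can attach to different Aβ molecules in an aggregate and exaggerate a small amount of product. Synthetic peptide does not recreate that behavior.

I will therefore drop the premade plates and book the robot for purification days, loading C99 directly after elution, neutralization and quantification. Making plates weekly is no guarantee either. Trouble worsens beyond a week at −80°C, but shorter storage has not been proven safe.

Because this warning comes from only one laboratory, I will build a check into the program. The robot will serially dilute finished low-substrate reactions alongside C99-matched calibrators. I will accept only ranges where concentration times dilution factor holds steady, and rerun with fresh protein if there are none.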